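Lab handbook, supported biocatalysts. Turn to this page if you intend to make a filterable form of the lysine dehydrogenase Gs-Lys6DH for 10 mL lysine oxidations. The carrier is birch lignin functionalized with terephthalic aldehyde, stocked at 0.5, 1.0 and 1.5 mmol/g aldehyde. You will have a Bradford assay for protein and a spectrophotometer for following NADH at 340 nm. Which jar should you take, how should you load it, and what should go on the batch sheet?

1. **Take the 1.5 mmol/g jar.** This choice matters most. Reactive groups are usually kept sparse to limit distortion from multipoint attachment, but with this enzyme on this lignin, dense aldehydes give roughly thirty times the activity of sparse ones. Reduced contact with the hydrophobic backbone is one possible reason.

2. **Coat it with polyethyleneimine (PEI).** Incubate 0.5 g lignin for 16 h with 5 mL branched 60 kDa PEI (10 mg/mL in 100 mM bicarbonate, pH 10). The coating gives a further two- to threefold gain.

3. **Filter, reduce and wash.** Treat the solid with 5 mL sodium borohydride (1 mg/mL) for 1 h in a vented vessel. Reduction fixes the coating, and washing removes loose polymer.

4. **Bind the enzyme.** Add 5 mL enzyme (0.5 mg/mL in 10 mM phosphate, pH 8) for 1 h at 25 °C, then filter and wash. PEI holds the enzyme reversibly.

5. **If a job requires covalent attachment, replace steps 2 to 4.** Shake 0.5 g dense lignin with 5 mL enzyme (0.5 mg/mL in 100 mM sodium carbonate, pH 10) for 3 h at 25 °C, filter, and reduce as in step 3. Also reduce a separate portion before adding enzyme. This measures background adsorption, since lignin can take up most of an enzyme with its aldehydes quenched.

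6. **Assay a weighed portion of washed solid.** Nearly all the enzyme binds at either low or high density, so the Bradford result cannot identify a good batch. Divide the activity of the whole solid by the activity offered to obtain the recovery. Expect a small fraction of the free enzyme's activity, and less than on conventional supports.

7. **Complete the batch sheet.** Enter recovered activity and units per gram, and use the latter to weigh out the PEI-coated catalyst for each oxidation.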